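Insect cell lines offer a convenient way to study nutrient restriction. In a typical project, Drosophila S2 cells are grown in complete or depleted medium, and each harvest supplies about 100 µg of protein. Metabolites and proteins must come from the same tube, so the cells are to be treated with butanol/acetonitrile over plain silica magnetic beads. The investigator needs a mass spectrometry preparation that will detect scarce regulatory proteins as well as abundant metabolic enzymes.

The data from such samples begin with precipitation. Solvent drives protein into aggregates on the silica, and the instrument later sees only the peptides that digestion sets free. Anything remaining on the beads is discarded unmeasured.

This is why standard trypsin overnight at room temperature can deceive. The peptides it releases have very few missed cleavages, but the protein list is comparatively short. A brief digestion with heat-stable rapid trypsin at 60 °C can lengthen that list by about a quarter. Heat may loosen the aggregates, although this has not been established.

1. Combine the cells with 420 µL of cold n-butanol:acetonitrile (3:1) and 80 µL of aqueous beads, using ten times as much bead mass as protein. Both 400 nm and 700 nm beads suit proteomics, but the smaller size tends to yield more metabolite features.
2. Sonicate cold for five minutes and rest on ice for five. Collect the metabolite extract on a magnet.
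3. Suspend beads carrying 100 µg of protein in 100 µL of rapid digestion buffer with 5 mM TCEP and 20 mM chloroacetamide.
4. Add rapid trypsin at 1:10 enzyme:protein and shake at 1,000 rpm and 60 °C for 40 minutes. For economy, use 1:25 for 60 minutes and accept a slight loss. There is no need to extend to 90 minutes, and ordinary trypsin should not be assumed to survive this heat.
5. Transfer the supernatant, add 50 µL of 2.5% trifluoroacetic acid, and desalt.

The method rests on limited evidence, so verify the benefit in insect cells. Prepare about four equal-input replicates per digestion condition, and rank them on protein and peptide identifications, sequence coverage and reproducibility before looking at missed cleavages. The advantage belongs to the whole recipe and does not show that long incubation is itself harmful. Overnight digestion at 37 °C and other bead surfaces need their own comparisons.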